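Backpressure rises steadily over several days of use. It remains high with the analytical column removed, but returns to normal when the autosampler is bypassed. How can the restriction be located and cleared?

The likeliest blockage is in the needle seat or its capillary, where sample particles and septum fragments collect. Next come the injection valve, where rotor seal debris lodges, and then the needle, loop or outlet tubing.

With the column off, pump water at a fixed flow, say 0.5 to 1 mL/min, and switch the valve between inject (mainpass) and load (bypass). On a flow-through needle design, high pressure only in inject points to the seat, needle or loop. High pressure in both positions points to the valve or its connecting tubing. Then undo fittings one at a time, working upstream and stopping the flow each time. The part whose removal gives an abnormally large drop is the culprit.

Backflush that part straight to waste, using warm water for salts and then isopropanol for greasy deposits. Water goes first because organic solvent can precipitate buffer and protein. If it won't clear, replace it, as seats and capillaries rarely repay a long struggle. For the valve, sonicate the stator if the manual allows and replace a scored rotor seal.

Confirm normal pressure and check for leaks before refitting the column. To prevent a repeat, centrifuge or filter samples, check that they stay dissolved in the starting mobile phase, use pre-slit septa and flush out buffers daily.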